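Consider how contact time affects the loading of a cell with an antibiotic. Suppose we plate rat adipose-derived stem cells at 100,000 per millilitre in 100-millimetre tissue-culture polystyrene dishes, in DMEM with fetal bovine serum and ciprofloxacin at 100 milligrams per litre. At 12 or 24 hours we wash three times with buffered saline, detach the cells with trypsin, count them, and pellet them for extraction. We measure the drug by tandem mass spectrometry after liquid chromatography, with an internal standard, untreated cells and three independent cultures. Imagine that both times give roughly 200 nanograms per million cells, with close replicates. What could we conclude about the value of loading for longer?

I first want to know whether the amount makes sense. A million of these cells occupy roughly 2 to 4 microlitres, and the medium holds 100 nanograms per microlitre, so 200 nanograms puts the cells in the same range as their surroundings. Assuming 10 millilitres per dish, a milligram is available, so the supply is nowhere near exhausted. Ciprofloxacin generally equilibrates with cells within minutes to a few hours, which makes a plateau by 12 hours unsurprising.

Could I be measuring drug that stuck to the dish and came off later? A few nanograms per square centimetre would match the signal, so I can't dismiss it on capacity alone. But that drug would have to survive three washes, come off during the brief trypsin step, and then follow the cells into the pellet. Anything dissolved would mostly leave with the supernatant. If I leave roughly 20 microlitres out of 5 millilitres, about 50 micrograms would have to desorb to supply 200 nanograms, which is implausible for rinsed polystyrene. The extraction never touches the dish, so I expect a negligible contribution.

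I also wonder about drug leaking out during washing and detachment. That loss could be substantial, so I would call the result retained drug. However, both groups get the same handling and should lose a similar fraction. To hide a real benefit, the longer incubation would have to add drug almost exclusively to a pool that washes away, and that pool should be the quickest to fill. It would also be of little use in cells harvested for delivery.

I would conclude that extending loading from 12 to 24 hours gives no appreciable gain in retained ciprofloxacin per cell at this concentration. Twelve hours is sufficient, yielding about 0.2 picograms per cell. A shorter exposure might do equally well, but that would need earlier time points.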